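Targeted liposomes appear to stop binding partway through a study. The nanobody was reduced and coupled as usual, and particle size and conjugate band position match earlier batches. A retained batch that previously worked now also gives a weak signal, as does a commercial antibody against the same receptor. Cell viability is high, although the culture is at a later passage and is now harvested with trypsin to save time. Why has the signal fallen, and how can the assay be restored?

Trypsin is probably cleaving the receptor. The retained batch and commercial antibody both failing points to the cells, with lower expression at late passage the second suspect.

1. Harvest parallel flasks with trypsin or 2 to 5 mM EDTA in calcium- and magnesium-free PBS, then stain on ice with the commercial antibody. Recovery with EDTA implicates trypsin.
2. If both remain weak, thaw an early-passage vial, match the original confluence and medium, and test for mycoplasma.
3. Once staining returns, retest both liposome batches and repeat the affected experiments.

Use EDTA routinely, or stain before detaching if the cells lift poorly. Accutase is another option, once checked against this receptor. Set a passage limit and include the antibody control in every run.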